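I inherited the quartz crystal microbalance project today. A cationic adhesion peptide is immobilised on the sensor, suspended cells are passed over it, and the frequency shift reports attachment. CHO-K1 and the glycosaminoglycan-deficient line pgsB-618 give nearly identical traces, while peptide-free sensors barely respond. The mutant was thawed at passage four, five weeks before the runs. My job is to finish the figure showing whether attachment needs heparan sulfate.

Five weeks in culture, with no heparan sulfate (HS) stain on record, is what bothers me. Any HS-positive cells in that vial have had time to take over, and passage four does not guarantee there were none. The crystal gives one signal for everything that lands, so I could be comparing two largely positive populations. The bare sensor cannot tell me that.

I don't know how common this is, but I can check our stock in an afternoon. I'll let the next harvest recover from trypsin for an hour in medium, then split each suspension between the sensor and the cytometer. The cytometer samples get 10E4 and a viability dye, with a secondary-only tube alongside. I need histograms showing a positive parent and no positive subpopulation in the mutant.

A mixture means cloning at 0.5–1 cell per well, checking for single colonies and staining around twenty. I'd freeze negative and positive siblings promptly and rerun that pair, restaining each time. Only matching traces from verified cells would support HS-independent attachment. For now, I'm marking the figure inconclusive.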